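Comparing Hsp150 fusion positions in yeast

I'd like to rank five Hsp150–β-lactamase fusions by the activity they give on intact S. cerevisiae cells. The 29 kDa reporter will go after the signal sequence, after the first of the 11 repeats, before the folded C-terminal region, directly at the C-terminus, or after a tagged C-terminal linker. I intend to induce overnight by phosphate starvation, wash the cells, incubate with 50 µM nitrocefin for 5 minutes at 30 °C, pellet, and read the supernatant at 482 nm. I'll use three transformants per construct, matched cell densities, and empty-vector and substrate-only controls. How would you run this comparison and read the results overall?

Hsp150 attaches covalently to wall β-1,3-glucan through glutamines in its internal repeats, so it is natural to ask whether a 29 kDa insertion could disturb anchoring. All five designs keep the repeats, however, and these lie in a flexible region with many potential attachment sites. Even the insertion after the first repeat leaves ten together. More importantly, you are ranking activity on washed cells. If a position reduces retention, that enzyme is lost with the medium and washes, and the construct rightly scores lower. The ranking does not require every fusion to be anchored exactly like native Hsp150, so I would go ahead as planned.

Induce all three transformants of each construct in parallel, using the same low-phosphate medium and starting density. Wash them identically, resuspend in buffer near pH 7, and match densities after washing. Stagger the nitrocefin additions so that every sample has the same time before separation from the cells, then read the supernatants promptly.

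Use a short dilution series of the most active strain to choose a cell density at which signal is proportional to cell number. Complete hydrolysis of 50 µM nitrocefin gives an absorbance increase of only roughly 0.8 to 1 in a 1 cm path, so aim for about 0.2 or less. Use the substrate-only sample to check spontaneous hydrolysis, subtract the empty-vector reading, and express activity as the change in A482 per minute per OD600 unit. Plot all three transformants with their mean, and treat constructs as tied when their differences are comparable to the scatter between transformants.

The highest reproducible value identifies the position that gives the most activity on intact cells. That value combines expression, processing, folding, wall retention and substrate access, which together are what matter when choosing a display construct.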